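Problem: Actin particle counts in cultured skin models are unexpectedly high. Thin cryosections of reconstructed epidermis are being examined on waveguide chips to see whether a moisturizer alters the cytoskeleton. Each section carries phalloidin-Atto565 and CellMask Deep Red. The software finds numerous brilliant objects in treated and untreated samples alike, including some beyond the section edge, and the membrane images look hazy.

Restain fresh sections with phalloidin and CellMask on different chips, and count only on the phalloidin chip. Together these reagents leave compact deposits of actin label on the waveguide, right where excitation is greatest. The Atto647N conjugate behaves the same way, and neither blocking nor reversing the staining order is a proven fix.

Choose neighboring sections and wash out the sucrose-methylcellulose thoroughly. Allow 15 minutes at room temperature for phalloidin at roughly 1:100 or CellMask at 1:2,000 in PBS, followed by two 5-minute washes in unshared buffer. Counterstain nuclei to align the epidermal layers. The paired images can show corresponding structure but cannot establish fine colocalization.

For the haze, send excitation light through the membrane chip before recording and wait for the empty regions to stop fading. This bleaches dye stuck to its surface.

In earlier images, flag and exclude scattered dense objects as probable co-staining artifacts, retaining plausible cortical actin. Support for this diagnosis is qualitative. Test it by imaging both staining conditions with unchanged settings, and look elsewhere if omitting CellMask leaves the spots.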